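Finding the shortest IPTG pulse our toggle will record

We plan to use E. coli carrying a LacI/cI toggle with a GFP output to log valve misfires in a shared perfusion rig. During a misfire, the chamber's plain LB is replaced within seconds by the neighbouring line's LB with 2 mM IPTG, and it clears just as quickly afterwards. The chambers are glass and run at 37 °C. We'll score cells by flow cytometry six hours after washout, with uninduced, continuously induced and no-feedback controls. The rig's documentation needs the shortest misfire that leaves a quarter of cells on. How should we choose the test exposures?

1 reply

The spacing depends on what sets the clock. IPTG inactivates LacI quickly, but the cell only remembers once cI has shut down lacI and enough existing LacI has disappeared that it cannot regain control. Unless your LacI carries a degradation tag, that means dilution by growth, so I would expect a threshold between tens of minutes and a few hours.

Could inducer linger and make the pulses longer than they look? IPTG is not metabolised, but it is very water soluble, glass offers no meaningful reservoir, and perfusion carries away whatever leaves the cells. Any brief intracellular tail will also follow a real misfire. Provided you test in the rig, it belongs in the answer, and valve-open time is the right quantity to report.

Temperature would matter if your cI were the heat-sensitive 857 variant, which is weakened at 37 °C and could let the on state decay. Nothing you describe says it is, and you are calibrating at the operating temperature anyway. Poor retention would show up as long pulses falling well short of the continuously induced control.

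Leftover GFP could also pass for memory, but six hours of growth in perfused LB should dilute it heavily. Your no-feedback strain shows how much remains, while the uninduced sample covers spontaneous switching, so neither calls for extra work.

I would therefore run an ordinary doubling series in the chambers, using the actual 2 mM line for 5, 10, 20, 40, 80, 160 and 320 minutes, and score each six hours after its own washout. Then place four or five evenly spaced exposures across the interval where the on fraction crosses a quarter, repeat those with three independent cultures, and report the fitted crossing with its confidence interval. I am fairly confident the first series will bracket it, and exchange within seconds is far too quick to blur a threshold on that scale. Go ahead with the controls you have.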